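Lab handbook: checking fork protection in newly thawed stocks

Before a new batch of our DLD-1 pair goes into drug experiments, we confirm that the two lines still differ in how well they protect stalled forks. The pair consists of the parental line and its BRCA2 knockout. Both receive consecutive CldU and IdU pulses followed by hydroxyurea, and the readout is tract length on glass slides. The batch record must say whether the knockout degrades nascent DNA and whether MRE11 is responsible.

Use direct spreading for this check. Spreads can conceal degradation when one labelled strand survives and keeps the tract visible, as appears to happen after RAD52 inhibition. That situation calls for S1 nuclease digestion before spreading. BRCA2-deficient cells lose both nascent strands, so their tracts shorten without it.

1. Pulse with CldU and then IdU for 20 minutes each. Equal pulses make the first tract a reference for the second.
2. Wash, then add 2 mM hydroxyurea for four hours, with or without 50 µM mirin. Hydroxyurea stalls the forks, and mirin tests dependence on MRE11.
3. Harvest an unstalled dish of each line straight after labelling, because the lines may differ in starting tract length.
4. Lyse, spread and stain all samples identically, so that handling does not create length differences.
5. Measure IdU only in dual-labelled fibres, since these come from forks active during both pulses.
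6. Pass the batch if stalling shortens knockout tracts more than parental tracts and mirin counters the loss. This is the expected pattern for MRE11-dependent degradation.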